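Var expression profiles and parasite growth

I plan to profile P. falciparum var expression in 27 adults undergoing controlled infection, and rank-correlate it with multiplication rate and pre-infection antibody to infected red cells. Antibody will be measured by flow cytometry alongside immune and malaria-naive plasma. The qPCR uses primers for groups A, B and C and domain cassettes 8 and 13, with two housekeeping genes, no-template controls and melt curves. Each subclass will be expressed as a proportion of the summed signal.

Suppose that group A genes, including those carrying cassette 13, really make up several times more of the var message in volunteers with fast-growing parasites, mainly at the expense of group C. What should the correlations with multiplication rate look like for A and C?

Let's put some illustrative numbers on the board. Say a slow grower's var message is 10% A, 50% B and 40% C, and a fast grower's is 40% A, 45% B and 15% C. We want to know whether our measurement preserves that ordering.

Our first concern is that proportions share a denominator, so a rise in A pushes the others down even if their transcription is unchanged. That would matter for a claim about absolute amounts. Here, though, the supposed change really is a shift in share from C to A, which is just what proportions measure.

Next, our categories overlap. Cassette 13 sits within group A, so some transcripts count twice in the sum. If half of A carries it, our totals become 105 and 120, leaving cassette 8 aside. Measured A then goes from about 10% to 33%, and C from 38% to 13%. The rise in A is slightly compressed, but both directions survive. To erase a several-fold difference, the extra counting would have to vary enormously between volunteers. We can also avoid it by summing only A, B and C.

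Finally, the primer sets will differ in efficiency and coverage. With everyone receiving the same challenge strain, that mostly gives each subclass a consistent weighting, which distorts the percentages much more than the ranks. The primers would have to miss most of the genes that change to hide the shift, and nothing here suggests that.

So we should see a positive rank correlation between multiplication rate and the group A proportion, and a negative one for group C. Cassette 13 should follow A. With 27 volunteers, we need a coefficient of roughly 0.38 in magnitude for nominal significance, which a several-fold shift could well exceed, depending on the scatter. The two correlations would describe one shift in expression, so they aren't independent findings.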